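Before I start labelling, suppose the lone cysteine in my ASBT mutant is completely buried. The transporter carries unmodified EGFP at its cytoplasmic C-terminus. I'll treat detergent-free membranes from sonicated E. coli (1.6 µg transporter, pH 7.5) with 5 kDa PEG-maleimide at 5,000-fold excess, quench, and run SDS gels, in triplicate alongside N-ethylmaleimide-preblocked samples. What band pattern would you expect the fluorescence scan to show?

The scan reports only fusion molecules whose EGFP remains folded, so the question is whether any thiol on those molecules can meet active reagent. Your 1.6 µg is roughly 25 pmol of fusion, making the PEG-maleimide roughly 130 nmol, or a few millimolar in a volume of tens of microlitres. That is ample for exposed cysteines, but a completely buried one in a detergent-free membrane should remain out of reach of a 5 kDa polymer.

The tag deserves a thought, because sonication exposes the cytoplasmic face and EGFP has two cysteines of its own, Cys48 and Cys70. If they reacted, you would get a shift that N-ethylmaleimide prevents, just like labelling of the transporter. However, Cys70 is inside the barrel and Cys48 is largely shielded, so both react poorly in the folded protein, especially with a bulky reagent. Unfolded EGFP could be labelled, but it would be dark in your scan. To mislead you, several percent or more of the fluorescent tags would have to react, and I would expect a trace at most. The fusion with a cysteine-free transporter would check this directly.

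The other opportunity comes when SDS opens the transporter and exposes the buried cysteine. This would matter if active maleimide remained, but a few minutes with thiol in molar excess over the reagent, before adding SDS, removes it.

I would expect one main fluorescent band at the unmodified fusion position, with no appreciable PEG-shifted band, looking the same in the test and preblocked lanes across all three replicates. Keep the samples unboiled to preserve fluorescence, and expect the fusion to run somewhat below its calculated mass. An exposed-cysteine variant run alongside would show that the reagent was active and mark where a real shift falls.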